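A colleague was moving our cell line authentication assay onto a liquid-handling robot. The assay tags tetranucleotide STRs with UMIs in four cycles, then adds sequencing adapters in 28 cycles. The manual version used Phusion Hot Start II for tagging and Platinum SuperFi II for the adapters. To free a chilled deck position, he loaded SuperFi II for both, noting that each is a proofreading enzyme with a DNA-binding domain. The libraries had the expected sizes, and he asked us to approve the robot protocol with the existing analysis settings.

Approval should wait, because he has replaced the enzyme most likely to determine stutter. Stutter comes from strand slippage, which neither proofreading nor a binding domain reliably predicts. He should provisionally expect twice as many reads that are one repeat short, and a library size trace would not reveal them.

Leaving the long PCR untouched offers little protection. The tagging enzyme can have the larger effect even on raw reads. An early slip can also fill an entire UMI family, so although consensus removes roughly two thirds of stutter, the ratio between enzymes survives.

The simplest repair is to restore Phusion. Each 10 µL tagging well should receive 0.1 U enzyme in its own buffer, 2.5 mM MgCl₂, 0.2 mM dNTPs, 0.5 M L-carnitine, each primer at 40–100 nM and 1 ng DNA. It should run for four cycles, annealing for six minutes near 59 °C.

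If he still wants the deck position, he should have the robot tag identical, known single-source DNAs with each enzyme, keeping the adapter reaction constant. He should first check what share of reads maps to the STRs, since such lean reactions can yield little target. Next, he should express n−1, n+1 and remaining errors as separate fractions of each locus's assigned reads, both raw and after collapsing families of at least three reads. He should then open the wrongly called families, where a complete absence of the true sequence points to tagging. Tuning the adapter enzyme comes last, as it usually offers less.

The stutter thresholds must be remeasured for whichever enzyme he adopts, and again for new lots. The doubling is only a planning figure with narrow support. SuperFi II may vary by lot, and other cycling programs or repeat lengths could change the gap.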